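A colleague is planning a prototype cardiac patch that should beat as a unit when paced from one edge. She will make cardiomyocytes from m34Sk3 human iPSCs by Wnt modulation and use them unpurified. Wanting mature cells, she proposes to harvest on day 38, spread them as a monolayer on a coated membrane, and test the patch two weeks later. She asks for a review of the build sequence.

The harvest should come much earlier. For one edge to drive the whole patch, the cells must form a continuous conducting sheet. When these cultures are replated at 21 days or older, they gather into largely separate clusters, possibly because the cardiomyocytes no longer organise into connecting pathways. Conduction is slow, with disordered waves or missed beats, and two weeks of recovery cannot be relied on to repair it. She could easily blame the membrane and redesign the wrong component.

Cultures replated by day 18 form branched networks and conduct uniformly, so the maturing should take place on the patch itself. Once beating is coordinated, between days 12 and 18, she should dissociate with TrypLE for 5 minutes at 37°C and seed the Matrigel-coated membrane in RPMI/B27 with 10 µM Y-27632. The finished patch should show unbroken wavefronts and follow every stimulus at 60 and 100 beats per minute, with undisturbed sister wells as the reference.

I recommend assembling on day 16 and keeping the test on day 52.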